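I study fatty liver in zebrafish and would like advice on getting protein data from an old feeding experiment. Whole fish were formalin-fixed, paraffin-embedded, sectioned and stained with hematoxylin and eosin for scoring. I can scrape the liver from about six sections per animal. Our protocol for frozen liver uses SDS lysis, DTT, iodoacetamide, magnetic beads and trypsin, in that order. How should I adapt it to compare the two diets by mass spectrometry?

Samples like yours begin as histology slides, so the dyes used for scoring travel with the protein into the lysate. Reducing and alkylating in that mixture can cut peptide output as much as fivefold. Eosin is thought to be the reason, although the mechanism is unproven. Doing the SP3 bead clean-up beforehand brings output back to about normal.

Extract and reverse the crosslinks in 2% SDS with 300 mM Tris at pH 8, holding back DTT and iodoacetamide. Give each small, cleared sample 200 µg of beads and 2.5 volumes of acetonitrile, and shake for 10 minutes. Rinse on the magnet with 70% ethanol twice and acetonitrile once. Only after those rinses should you resuspend in ammonium bicarbonate, reduce, alkylate and add trypsin. Finish with a peptide clean-up.

What is known comes from human brain, so rehearse on several surplus fish. Put neighboring stained and unstained sections through each order and quantify total peptide fluorometrically. Look for a stained-to-unstained ratio near one. Identification counts from equal loads can look healthy even when most of the sample is gone.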